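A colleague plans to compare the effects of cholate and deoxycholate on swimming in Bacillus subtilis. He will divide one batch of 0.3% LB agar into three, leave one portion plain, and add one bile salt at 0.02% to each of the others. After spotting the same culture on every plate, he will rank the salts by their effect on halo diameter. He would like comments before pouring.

The plan needs a test of the gels themselves. A bile salt mixture at 0.1% can leave this agar softer and give wider halos, so a shared batch does not guarantee equivalent plates. Purified salts at a lower dose cannot be assumed exempt, or assumed to behave like each other.

He should bring an uninoculated plate of each kind to assay temperature, set identical small beads on them, and measure sinking after a fixed interval. Equal depths mean that he can keep 0.3% throughout. For any softer gel, the first remedy to try is extra agar, adjusted separately for each salt until the beads sink as they do in the plain gel. He should then inoculate the plain, original and adjusted recipes side by side. Adjusting until the halos agree would erase the differences he hopes to rank.

To describe the ranking in terms of swimming, he also needs growth rates, plus speeds and motile fractions from cells filmed in broth with and without each salt. My recommendation is to hold the inoculations until the bead readings are in.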